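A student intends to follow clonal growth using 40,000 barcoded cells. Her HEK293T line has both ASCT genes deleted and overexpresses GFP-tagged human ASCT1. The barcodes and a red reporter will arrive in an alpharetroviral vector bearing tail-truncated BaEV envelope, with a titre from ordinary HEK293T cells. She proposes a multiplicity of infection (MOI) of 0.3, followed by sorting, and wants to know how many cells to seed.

**Can she assume that about a quarter of the cells will be barcoded?**

No. That estimate suits cells with ASCT2, the receptor her titre mainly reflects. In her system, human ASCT1 admits BaEV vectors hundreds of times less efficiently. Even MOI 3 reaches only around one cell per thousand, so doubling her dose would still lose most of the intended clones.

**What should she measure if she must keep this envelope?**

She should expose her line, parental cells and double knockouts to one stock at MOI 0.1, 1 and 3, including mock and VSV-G controls. On day 3 she should analyse at least 100,000 cells per sample by flow cytometry and compare titres at unsaturated doses. A low BaEV titre with normal VSV-G delivery gives the size of the shortfall, though not its cause. If both are low, she should examine cell health or a general block.

**What suits her actual purpose?**

Clonal tracking needs barcode delivery and has no use for ASCT-specific entry. VSV-G works without ASCT2, so she should package the library with VSV-G.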